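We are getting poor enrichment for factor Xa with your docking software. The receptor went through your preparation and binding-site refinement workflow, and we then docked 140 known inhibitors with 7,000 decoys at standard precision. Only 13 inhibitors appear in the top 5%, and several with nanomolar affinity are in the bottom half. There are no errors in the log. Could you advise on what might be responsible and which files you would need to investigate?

The likeliest cause is a binding site distorted during refinement, since 13 inhibitors is only about twice the seven expected by chance. The quickest test is to dock the inhibitors and about 1,000 decoys into the prepared, unrefined crystal structure. If enrichment recovers, use that receptor and check whether refinement narrowed S1 near Asp189 or the S4 box formed by Tyr99, Phe174 and Trp215.

If both receptors fail, check the site setup next. The grid should cover S1 and S4, and retained waters should not block either. In particular, remove the water above Tyr228, which chloroaryl inhibitors displace. Redocking the crystal ligand should give a pose within 2 Å.

The third candidate is ligand preparation. Amidines should be protonated, stereochemistry correct, and decoys prepared identically. If failures instead cluster among neutral inhibitors, add a crystal structure solved with that class. If poses look right but rank poorly, try higher precision rescoring.

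To investigate, we would need the PDB code or original structure, the receptors before and after refinement, the grid and docking settings, the preparation and docking logs, the prepared ligands and decoys, and the ranked scores with affinities. Please include poses for five of the poorly ranked nanomolar inhibitors.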